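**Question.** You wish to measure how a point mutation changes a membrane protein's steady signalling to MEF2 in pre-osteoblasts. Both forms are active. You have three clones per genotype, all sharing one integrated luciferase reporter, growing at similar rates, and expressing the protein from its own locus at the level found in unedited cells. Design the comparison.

**Model answer.** Two active forms feed one output, so we should ask whether sheer quantity could let the weaker match the stronger. In mice, for instance, a weakened transcription factor can accumulate and apparently mask part of its own defect. After transient transfection, variants threefold apart can likewise merge by 24 hours, probably through saturation, unless read near 9 hours or at a lower dose.

That distortion needs surplus protein, and these clones have natural amounts. Whatever difference they show is the one being sought.

An ordinary endpoint assay therefore serves. Plate equal numbers, include a reporter-free background control, and lyse at a convenient time, such as 24 hours. Normalise luminescence to total protein, repeat on three days, and compare genotypes with clones as the biological replicates.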